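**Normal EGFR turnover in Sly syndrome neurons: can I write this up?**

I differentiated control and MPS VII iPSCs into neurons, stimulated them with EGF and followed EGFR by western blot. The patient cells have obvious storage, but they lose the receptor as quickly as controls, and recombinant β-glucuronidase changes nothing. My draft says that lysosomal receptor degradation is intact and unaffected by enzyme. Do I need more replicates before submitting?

**Best answer**

You need a second receptor. Disappearance requires uptake, sorting, delivery and digestion, and receptors take different routes. MPS VII neurons can clear EGFR normally while failing to clear the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Enzyme can correct that failure, so both halves of your claim could be wrong however often you repeat the EGFR blot.

Test both receptors in control, patient and enzyme-treated patient neurons. Stay with neurons, because progenitors can look normal. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. Chase in ligand-free medium at 37°C. Keep your EGFR schedule and try 0, 0.5 and 2 hours for CAR, adjusting until controls lose roughly half. Express each receptor/actin ratio as a percentage of its baseline.

If only CAR persists, report a cargo-selective endolysosomal defect and check whether enzyme reverses it. Evidence for this pattern is thin, so your line may differ. For now, write only that EGFR degradation is preserved.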